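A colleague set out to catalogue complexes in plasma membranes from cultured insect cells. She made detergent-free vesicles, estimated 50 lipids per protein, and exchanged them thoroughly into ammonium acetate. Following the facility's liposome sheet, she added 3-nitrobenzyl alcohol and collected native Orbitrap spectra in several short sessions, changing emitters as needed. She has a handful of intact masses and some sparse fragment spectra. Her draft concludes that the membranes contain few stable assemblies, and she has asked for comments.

That conclusion could mistake poor sampling for simple biology. Identification may take about 2,000 microscans per fragmentation spectrum, and crowded native vesicles tend to aggregate and cut spraying short. Her additive was chosen for liposomes with up to twenty times more lipid per protein. Her sample should need gentler supercharging, along with stabilization, and plain glycerol offers both.

She should clean fresh 100–200 nm vesicles on a 100 kDa filter and bring them to about 300 μg/mL protein in 500 mM ammonium acetate with 5% (v/v) glycerol, omitting the nitrobenzyl alcohol. Suitable initial conditions are uncoated 4–5 μm emitters, a platinum wire at 1.2–1.5 kV, −160 V desolvation, 300 °C and a 5 V collision setting.

Neither transfer to insect membranes nor superiority over stronger agents is established. She should therefore compare resolved complexes and spray lifetime with and without glycerol, holding everything else fixed, before repeating electron-capture and collisional fragmentation. Even then, her catalogue will favor abundant proteins with large solvent-exposed regions.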